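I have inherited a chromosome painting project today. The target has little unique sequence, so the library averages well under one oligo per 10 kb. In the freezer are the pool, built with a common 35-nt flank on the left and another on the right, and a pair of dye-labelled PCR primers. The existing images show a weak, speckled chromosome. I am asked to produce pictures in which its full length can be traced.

These images arise when a denatured PCR product anneals to denatured chromosomes. Both strands find targets, each bringing one dye and two free tails. If one has tails A and B, its partner has their reverse complements, which gives me four sites to fill.

My instinct is to buy one labelled secondary per flank. With two dyes on each, though, the ceiling per strand is 1 + 2 × occupied flanks, so I would average three when I could have five. I need A, B and both complements. Won't they stick to each other? Some may, but the paint should still come out brighter. Making single strands by exonuclease is unlikely to improve on it.

So I will order four 33-mers, dropping the two bases nearest the insert, with the primer dye on both termini. I will combine about 1 µL of their 10 µM premix with 1 µL of purified probe in 18–20 µL of hybridization mix, denature it all, and hybridize overnight at 37°C.

Since this has had little testing across preparations, I will compare none, two and four at fixed exposure.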